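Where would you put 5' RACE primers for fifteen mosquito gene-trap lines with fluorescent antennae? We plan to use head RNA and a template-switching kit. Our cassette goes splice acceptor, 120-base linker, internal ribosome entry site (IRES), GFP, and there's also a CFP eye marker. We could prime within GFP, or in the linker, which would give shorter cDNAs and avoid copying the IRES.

Ask whether each site has to be present in every molecule you want. A probe for an optional feature finds a subset and makes it look like the whole. People counting microglia in mixed cultures meet this with the lectin IB4, which can miss branched cells, whereas an Iba1 antibody labels both branched and round ones.

For you, the linker is optional and GFP is common to every transcript producing the trap's signal. Splicing can pass over the designed acceptor for a cryptic one just ahead of the reporter, dropping linker and IRES from a nicely fluorescent line. That comes from one mosquito construct, so yours may differ, but consensus scores won't tell you. Linker primers could leave you with nothing, or with a rare isoform that seems to confirm your map.

Go with GFP. Try antisense primers 200–300 bases past the start codon for reverse transcription, then 120–180 and 50–100 for nested PCR. GFP and CFP can be nearly identical, so align them and shift the primers to distinguishing positions. Sequence the small products as well, and locate the real junction by reading back from GFP until host sequence begins.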